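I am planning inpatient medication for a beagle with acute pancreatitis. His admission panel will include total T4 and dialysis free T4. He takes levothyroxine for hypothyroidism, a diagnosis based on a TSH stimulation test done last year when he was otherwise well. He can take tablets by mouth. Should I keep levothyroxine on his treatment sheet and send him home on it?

Yes, continue it. The time to doubt a diagnosis of hypothyroidism is when it rests on blood drawn during acute illness. Hospitalised dogs with low total T4 can have low dialysis free T4 despite a healthy thyroid. The frequency varies among laboratories, so anyone interpreting such a result in an undiagnosed dog should check their own laboratory's record and retest after recovery.

Your beagle's diagnosis comes from a stimulation test performed while he was otherwise well. It does not depend on this admission's panel, and there is no reason to withdraw treatment to establish it again.

Confirm the product, dose and timing with his owner, and copy them onto the treatment sheet. Keep dosing consistent in relation to meals as far as his appetite allows, and record any missed or vomited tablets. Assess the dose at his routine monitoring visit, using clinical response and total T4 taken four to six hours after a tablet.

Give his usual levothyroxine throughout the stay and include it in his discharge medication.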